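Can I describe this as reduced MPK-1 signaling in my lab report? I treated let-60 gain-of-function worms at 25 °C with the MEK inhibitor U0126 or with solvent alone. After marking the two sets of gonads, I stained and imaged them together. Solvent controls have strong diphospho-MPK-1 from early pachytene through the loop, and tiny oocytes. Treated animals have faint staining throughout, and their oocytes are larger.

Yes. Staining can give the wrong direction when the change is restricted to the loop. For example, deleting the downstream kinase RSKN-1 brightens that region, although the deletion counteracts activated Ras and aggravates weak mpk-1.

You inhibited MEK, which directly activates MPK-1, so phosphorylation and output should fall together. Your signal also fell in early pachytene, where premature activation is linked to small oocytes, and the oocytes grew accordingly. Report reduced signaling with suppression of the Ras phenotype, and show the staining and oocyte sizes beside your solvent controls.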